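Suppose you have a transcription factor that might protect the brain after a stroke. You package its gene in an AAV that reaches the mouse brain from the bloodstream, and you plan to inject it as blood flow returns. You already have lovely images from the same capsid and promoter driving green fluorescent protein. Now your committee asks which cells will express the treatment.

Notice that the vector in those images contains no transcription factor. That matters, because the virus enters through endothelium, which both injury and cargo can alter. After stroke, vessel cells may make up around half of what a plain reporter labels, yet almost none of what the therapy labels, despite identical capsid and promoter. We have little evidence on how widely this holds, so check your own design. Inject the real construct into stroke animals, at the intended dose, route and time, and count cell types beside healthy and injured reporter controls.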